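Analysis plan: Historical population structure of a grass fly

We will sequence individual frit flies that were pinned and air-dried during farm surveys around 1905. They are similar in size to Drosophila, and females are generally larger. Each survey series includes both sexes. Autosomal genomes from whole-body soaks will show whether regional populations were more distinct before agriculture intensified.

We will favor males, since preservation may outweigh body mass and a milligram of insect can furnish a good genome a century later. Larger individuals possibly spoil further before drying, so reserve sequencing will go chiefly to females. We will provisionally expect weak libraries from one third to one half of females and one tenth of males. This expectation comes from limited Drosophila evidence on which laboratories disagree. A shallow pilot will therefore compare the sexes' autosomal quality within each series before we commit the remaining reads.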